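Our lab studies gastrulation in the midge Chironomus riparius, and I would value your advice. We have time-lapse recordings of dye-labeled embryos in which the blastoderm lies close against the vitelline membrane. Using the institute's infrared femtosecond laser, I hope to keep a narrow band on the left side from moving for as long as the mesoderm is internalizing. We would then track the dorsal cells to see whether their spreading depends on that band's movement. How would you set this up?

Use the laser to bond the band to the vitelline membrane, placing every exposure at the contact between membrane and cells. In Drosophila, this secures tissue throughout mesoderm invagination. Aiming 2–5 μm inside the tissue, though it seems natural, gives only a passing hold, after which movement returns toward normal. Your dorsal cells could then appear independent of a band that had already escaped. These distances come from practical experience in fruit flies, so recalibrate depth and dose in midges, and follow the band until internalization ends in each embryo.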